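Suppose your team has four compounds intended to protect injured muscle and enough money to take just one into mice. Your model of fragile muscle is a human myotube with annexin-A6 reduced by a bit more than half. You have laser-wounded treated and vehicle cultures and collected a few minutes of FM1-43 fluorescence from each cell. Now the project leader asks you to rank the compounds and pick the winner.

Base your ranking on how many wounded cells remain after an hour, even though that means another round at the microscope. Why? In a partly depleted culture, something like half the dye curves can defy classification. A compound might nudge those curves under your cutoff without saving any cells, and you would send the wrong candidate into animals.

So grow the cultures on a coded grid. Let differentiation run about eight hours before adding the shRNA if early depletion blocks fusion, which it can. Photograph the fields, number your cells, wound them, and record the dye. One hour on, take attendance. For each treatment, divide the absentees by everything you wounded, including cells with ambiguous curves. Look for the compound that most consistently lowers that fraction relative to vehicle.

Laboratories do not all get the same results here, so test the endpoint yourselves. Do unwounded neighbors stay attached under every treatment? Does a viability dye show that the remaining cells are alive? A compound that merely keeps dead cells stuck down must not win.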